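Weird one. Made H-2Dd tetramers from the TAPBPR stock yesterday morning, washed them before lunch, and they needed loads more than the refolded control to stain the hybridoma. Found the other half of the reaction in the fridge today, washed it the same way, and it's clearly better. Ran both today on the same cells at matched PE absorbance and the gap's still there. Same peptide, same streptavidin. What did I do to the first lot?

You probably just washed it too soon. Peptide has to displace TAPBPR, which holds the H-2Dd groove open and makes even a strong binder slow to load. The first lot likely still had chaperone on some arms when you removed the free peptide, and washing clears only what has been released. The fridge half got another day to load. Matching PE absorbance matches the fluorophore, so it won't reveal missing functional arms.

The less likely explanation is that the first lot lost peptide overnight or suffered on the filter. Peptide loss wouldn't readily explain why it was already poor yesterday, though.

1. Run equal amounts of both halves on SDS-PAGE, boiled and reduced, beside the TAPBPR stock. Incomplete exchange should leave a band near 48 kDa in the first lot that is gone from the second.
2. Try rescuing it with a 20- to 50-fold molar excess of peptide over MHC, overnight at 4°C in the dark. Rewash on a 100 kDa filter and titrate against the refolded control. If it doesn't recover, assume damage and use the second half.
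3. Make overnight loading at 4°C with at least a tenfold peptide excess your default, and don't count on more peptide or warmth to shorten it. Leave about 1 µM peptide in the storage buffer for individual tetramers.

Even with the band gone, the better half may need two to three times as much as the refolded control, so just use it at its titrated concentration. If the band remains, load for longer. I'd also hold off using the first lot on real samples, as it could miss low-avidity cells.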